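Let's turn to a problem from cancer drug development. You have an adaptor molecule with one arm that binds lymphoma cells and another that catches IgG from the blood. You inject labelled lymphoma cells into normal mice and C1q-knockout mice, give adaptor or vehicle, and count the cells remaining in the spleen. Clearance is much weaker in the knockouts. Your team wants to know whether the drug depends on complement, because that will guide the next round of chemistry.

Ask yourselves what the active drug is. Half of it came from your syringe, and the mouse supplied the other half. An animal that has always lacked an immune gene may supply different antibodies, and that could explain the whole loss of activity. You might offer to check total IgG, but subclasses can differ enormously in what they support. Two mice with equal totals may assemble very different drugs.

So the essential move is to supply that other half yourself, identically in both strains.

First, lay out eight groups: two genotypes, adaptor or vehicle, with or without added IgG. If you can afford only four, keep those with IgG. Second, bleed the animals beforehand and measure total IgG and subclasses.

Third, give all supplemented animals, vehicle controls too, one batch of polyclonal IgG that your adaptor binds. The regimen for protein A work is 1 mg of human IgG intraperitoneally, 24 hours before the cells. Treat that as a starting point to pilot. Avoid monoclonals, which can make the challenge lethal.

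Fourth, transfer labelled cells from a single preparation, ideally with distinguishable cells that the adaptor ignores, and dose four hours later. Fifth, harvest once clearance is complete, and confirm serum IgG. That means 72 hours for protein A, but check your own time course, because early counts can reflect speed rather than extent.

Sixth, divide treated target recovery by mean vehicle recovery for the same genotype and IgG condition, and subtract the result from one. Report the genotype gap with a confidence interval, and verify that IgG alone clears nothing.

Does the gap remain? Then a direct role for C1q is more believable. Does it close? Then C1q isn't required when suitable IgG is present, though you haven't proved that the knockout's antibodies were abnormal. Added IgG can also conceal a modest contribution, so try a submaximal adaptor dose. Finally, test C3 knockouts and acutely complement-depleted normal mice before you redirect your chemists.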